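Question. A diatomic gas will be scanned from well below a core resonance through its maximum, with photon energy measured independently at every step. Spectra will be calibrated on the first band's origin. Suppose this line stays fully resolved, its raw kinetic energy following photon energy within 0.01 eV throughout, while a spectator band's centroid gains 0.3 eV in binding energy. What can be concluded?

Model answer. Monochromator error is excluded by the independent photon measurements. The reference does, however, undergo the same excitation as the signal, and a standard that changes appearance can be misidentified. In resonant decay, nuclear motion can hide an origin, so that a higher level is chosen and binding energies are underestimated. One then needs a band with a more stable envelope.

That error requires losing track of the line. Here it is followed continuously from the direct spectrum, and a switch to its neighbour would have produced a jump of one vibrational spacing. The origin is therefore valid. Assign it the adiabatic energy, apply the resulting offset to each spectrum, and report the centroid shift as a real change in the final levels populated.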